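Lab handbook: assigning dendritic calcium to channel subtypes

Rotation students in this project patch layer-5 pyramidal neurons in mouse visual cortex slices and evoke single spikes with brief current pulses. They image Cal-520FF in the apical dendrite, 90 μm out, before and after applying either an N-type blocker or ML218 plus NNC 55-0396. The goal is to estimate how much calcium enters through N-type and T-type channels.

1. Image voltage at that same spot with each blocker, because 1 − drug/control gives a share only for an unchanged spike. Labs' findings differ, so always check.
2. If the T-type pair shrinks the spike, leave its share unresolved and try an unrelated blocker. Other channels probably opened less too.
3. If N-type block raises calcium or widens the spike early, retest after 1 μM iberiotoxin, because lost BK activation can mask N-type entry. Calculate 1 − (signal with both)/(signal with iberiotoxin), which applies to the broadened spike.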